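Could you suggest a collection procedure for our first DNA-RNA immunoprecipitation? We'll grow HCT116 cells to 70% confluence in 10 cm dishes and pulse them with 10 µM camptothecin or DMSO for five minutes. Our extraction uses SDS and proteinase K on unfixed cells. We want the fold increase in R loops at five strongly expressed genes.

Consider what state the structures will be in when you open the cells. Extraction can pull apart weak associations, which then get recorded as never having formed. A small RNA riding on ribosomes, for instance, can detach during lysis and centrifugation unless it is stabilised first.

Your induced hybrids are similarly precarious, because they sit near topoisomerase I molecules that the drug has stalled on cut DNA. Adding SDS at that moment leaves lasting nicks, which probably let the RNA escape. DMSO samples have few of these, so your fold increase would come out low, or disappear.

In this system, stabilising means letting the enzyme close those cuts. When the pulse ends, aspirate, rinse with prewarmed PBS, and return the dishes to 37°C in drug-free medium for 15 minutes. Only then aspirate, add room-temperature lysis buffer and scrape. Stagger the dishes so that all get the same interval. On the first run, include an immediately lysed set, which should show smaller gains.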